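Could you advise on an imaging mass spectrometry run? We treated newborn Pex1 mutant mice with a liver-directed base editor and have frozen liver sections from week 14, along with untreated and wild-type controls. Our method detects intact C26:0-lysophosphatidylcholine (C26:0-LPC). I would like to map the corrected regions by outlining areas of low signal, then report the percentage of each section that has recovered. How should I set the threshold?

Map recovery with histology and peroxisomal ABCD3 staining on adjacent sections, and drop the LPC threshold. C26:0-LPC can remain at untreated levels for months inside a corrected liver, so your map could score recovered tissue as diseased. You are imaging one minor species with its own supply and turnover, which need not follow total C26:0. Hydrolyze neighboring tissue to measure that total, and sequence it for editing. If editing is substantial and the other readouts recover, uniformly high LPC does not indicate failure. Evidence comes from one mouse model, so image both control groups alongside.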